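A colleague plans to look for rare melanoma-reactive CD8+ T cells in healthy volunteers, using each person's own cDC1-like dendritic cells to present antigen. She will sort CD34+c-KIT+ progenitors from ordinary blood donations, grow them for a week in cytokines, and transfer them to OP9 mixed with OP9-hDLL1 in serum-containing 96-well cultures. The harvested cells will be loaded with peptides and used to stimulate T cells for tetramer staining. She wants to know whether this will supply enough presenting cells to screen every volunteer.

The screen risks running short of dendritic cells, because progenitors from non-mobilized adult blood fail to expand during a feeder-free week in cytokines. They give more live cells when plated straight onto feeders with an adapted cocktail. The feeder choice matters greatly: substituting human bone marrow mesenchymal stromal cells (MSCs) for parental OP9 raises live yield about tenfold and increases the XCR1+CLEC9A+ share.

She should irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, mix them 3:1, and seed 3,000 cells per round-bottom well in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. After 24 hours, she should add 1,000 progenitors per well with 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Half the medium, cytokines included, needs replacing every six to seven days until harvest at 14 to 21 days. She can budget roughly 45 cDC1-like cells per progenitor, though only some will have the full phenotype.

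Results differ between labs, so she should first split progenitors from two or three donors among her original plan, direct plating on OP9/OP9-hDLL1, and direct plating on MSC/OP9-hDLL1. The direct conditions need identical cytokines, all feeder ratios stay at 3:1, and parental OP9 receives 30 Gy. Once each has had 14 days on feeders, she should count live and XCR1+CLEC9A+ cells per input progenitor.

Why would MSCs help so much? They probably sustain progenitor growth while OP9-hDLL1 provides the Notch signal for differentiation. However, the substitution also removes parental OP9 and lowers the radiation dose for most feeders, and either could contribute.

She should run the T cell screen with MSC cultures if they clearly win, and otherwise use the simplest condition that covers her needs.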